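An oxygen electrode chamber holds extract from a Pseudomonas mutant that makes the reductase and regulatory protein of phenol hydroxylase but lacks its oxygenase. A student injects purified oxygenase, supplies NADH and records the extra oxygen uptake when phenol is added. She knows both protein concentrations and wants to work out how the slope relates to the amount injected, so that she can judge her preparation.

Suppose turnover requires both partners on one oxygenase. With oxygenase E exceeding tightly, independently bound partners R and C, complete complexes number E × (R/E) × (C/E) = RC/E. More enzyme then gives less uptake, so active protein can look dead. This model is unproven, so titrate. Fix the extract and test 0.025, 0.05, 0.1 and 0.2 mg per mg of extract protein, treating 0.1 as a provisional starting point, since 0.25 may already fail. Subtract the extract-only rate and divide by oxygenase mass wherever the response is proportional.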